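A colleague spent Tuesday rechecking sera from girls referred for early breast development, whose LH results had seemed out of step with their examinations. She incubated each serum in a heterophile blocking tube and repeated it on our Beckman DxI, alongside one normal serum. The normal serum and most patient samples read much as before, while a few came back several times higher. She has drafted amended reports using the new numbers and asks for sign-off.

The customary approach is to block, repeat, and accept any changed value as the better one. Its flaw is that, on the Beckman LH assay, the tube itself can produce the change. Most sera are hardly affected, but an appreciable minority climb to between twice and about forty times baseline while remaining stable on Roche. Mouse antibodies in the blocker may be interacting with the goat anti-mouse complexes on the particles, though this has not been proved. One steady control offers little reassurance against something so sporadic.

The amended reports should be withheld, and the work should be redone as follows.

1. Confirm the anti-mouse components in the insert, and have the original sera measured on a Roche Cobas first.
2. To assess the tubes, obtain four results per serum by testing blocked and unblocked portions on each analyzer. Add several controls known to be free of interference.
3. Divide blocked by unblocked LH and display the ratios on a logarithmic axis. Give their median and range, with the shares that doubled or halved. Apply a Wilcoxon signed-rank test, but do not let a nonsignificant result excuse extreme values.
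4. Calculate the coefficient of variation from replicates, and mark changes larger than about 2.8 times that figure.
5. Work out the normal platform difference from unblocked pairs, since Beckman may ordinarily read somewhat lower.
6. Set each marked sample beside its Roche results. This is the decisive step. An increase seen only on the DxI suggests an artifact and must never be issued as corrected LH. A decrease into agreement supports true interference.
7. Follow up any disagreement between unblocked results, because neither an increase nor a steady value rules out interference. Ask Beckman about blockers for interference targeting goat antibodies or alkaline phosphatase.

Published experience is slight, so our own ratios must show how our tube product behaves.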